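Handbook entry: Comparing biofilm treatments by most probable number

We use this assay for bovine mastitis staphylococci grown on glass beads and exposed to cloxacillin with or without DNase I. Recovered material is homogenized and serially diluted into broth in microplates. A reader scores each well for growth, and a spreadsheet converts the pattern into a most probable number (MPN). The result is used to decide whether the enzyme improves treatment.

1. Always include vehicle and DNase-only beads. A clump turns one well positive, just as a lone cell does, so splitting clumps raises MPN and can disguise killing.

2. Assay spent medium and washes too, because released cells otherwise go uncounted.

3. View every arm's homogenate before diluting it. This is the critical check, because identical handling does not guarantee identical aggregation.

4. If aggregation differs, wash off the cloxacillin and briefly digest or sonicate half of each sample. Require a plateau in MPN, matching particle sizes and an unharmed dispersed control, so that recovery is comparable without causing deaths. Validate this for each isolate, as it is not a proven procedure.

5. Compute (combination − drug) − (DNase − vehicle) from mean log10 MPN, with a confidence interval. Negative values indicate benefit only if dispersal affects both comparisons alike.

6. Image clusters and extracellular DNA at three depths, because digestion can be uneven.

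7. Record "no detectable extra killing" only at matched dispersion. Otherwise, an equal or higher MPN leaves the question open in both directions.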